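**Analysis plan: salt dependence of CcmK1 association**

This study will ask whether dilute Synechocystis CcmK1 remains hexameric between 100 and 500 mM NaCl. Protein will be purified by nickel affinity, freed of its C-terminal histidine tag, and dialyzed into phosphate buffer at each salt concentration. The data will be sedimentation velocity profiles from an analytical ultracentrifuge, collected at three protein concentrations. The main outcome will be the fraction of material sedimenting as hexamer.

Tag removal needs thought when CcmK1 sheets are to be imaged on mica. There, cleaved protein demands magnesium and a far larger load, and it lies flat where the tagged form makes dishes. Sedimentation measures association in solution, so losing a surface anchor has no bearing on this study.

We will confirm digestion by intact mass, fit sedimentation coefficient distributions, and correct for each buffer's density and viscosity. The hexamer peak will be integrated as a fraction of the total protein signal. All runs will use cleaved protein as planned.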